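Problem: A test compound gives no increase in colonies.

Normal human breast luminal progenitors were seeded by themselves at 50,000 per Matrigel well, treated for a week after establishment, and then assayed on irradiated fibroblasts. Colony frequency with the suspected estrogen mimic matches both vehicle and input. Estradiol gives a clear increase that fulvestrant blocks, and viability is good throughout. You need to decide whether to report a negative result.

Report no detectable increase at the tested concentration, with a confidence interval. Masking is a concern when fibroblasts inside the gel push up the vehicle baseline. Your gels held progenitors alone, the baseline stayed put, and estradiol worked, so the ordinary reading stands. Keep the feeders in your colony plates.

Responses are inconsistent between labs, so confirm with another donor. If you check transcription, examine PGR, GREB1, H19 and ESR1 at 24 hours and perhaps day seven. PGR typically increases with estradiol, but flat PGR and TFF1 alone would not invalidate this run.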